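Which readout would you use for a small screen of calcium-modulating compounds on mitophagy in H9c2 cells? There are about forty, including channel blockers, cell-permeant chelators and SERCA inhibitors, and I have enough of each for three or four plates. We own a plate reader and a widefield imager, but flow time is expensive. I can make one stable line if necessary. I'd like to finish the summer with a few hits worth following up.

I'd make a stable mito-QC line (mCherry-GFP-FIS1) and count red-only puncta per cell on the widefield, since a plate reader will miss modest changes. Cells can be fixed in formaldehyde at pH 7.0. Choose mt-Keima instead if you prefer live imaging and have the filters.

Use a low-passage pool in 96-well imaging plates, first checking that 1 mM deferiprone for 24 hours gives a clear response. Screen at 1 and 10 µM (nearer 10 and 100 nM for thapsigargin), one plate basal and one induced, then repeat both. Include DMSO and bafilomycin controls, and count nuclei to flag toxicity.

Save some compound to confirm hits by matrix protein immunoblot with a second inducer, and check LysoTracker, because verapamil and similar weak bases can disturb lysosomal pH. Before calling an inhibitor mitophagy-specific, blot LC3-II with and without bafilomycin. BAPTA-AM, for example, may stall general autophagy at 10 µM, so retest it at 5 µM if flux falls.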